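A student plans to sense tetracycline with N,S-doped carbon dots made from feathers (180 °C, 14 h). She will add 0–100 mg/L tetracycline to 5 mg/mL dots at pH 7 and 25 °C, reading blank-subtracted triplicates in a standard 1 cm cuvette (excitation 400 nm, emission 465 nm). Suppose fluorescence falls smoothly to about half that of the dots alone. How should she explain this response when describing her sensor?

A smooth fall in fluorescence could reflect an interaction with the dots, but it could also mean that less excitation light reaches them. Tetracycline has a strong absorption band near 360 nm whose tail extends through 400 nm at pH 7, so the size of this inner filter effect matters.

At 100 mg/L, tetracycline is about 225 µM. A rough absorption coefficient of 2,000–4,000 per molar per centimetre at 400 nm gives an added absorbance of 0.45–0.9. With emission collected from the cuvette centre, the excitation crosses about 0.5 cm, leaving roughly 35–60% of the signal. Halving requires an absorbance of only 0.6, so absorption alone could explain the whole response. Blank subtraction cannot restore the lost light, and the dots' own absorbance does not remove the added attenuation.

Collisional quenching is a poor alternative. With a lifetime of a few nanoseconds, even diffusion-limited encounters at this concentration would remove only about 1% of the emission. Ground-state binding remains possible, but the curve supplies no evidence for it.

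She should describe the response as most likely dominated by the inner filter effect, with tetracycline absorbing the 400 nm excitation, and should not infer binding or electron transfer from it. She can measure the added absorbances at 400 and 465 nm and multiply each signal by ten raised to half their sum, or repeat with diluted dots in a short-path cell. Only dimming that survives would support molecular quenching. The calibration can still be useful, but other substances absorbing at 400 nm will also register.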